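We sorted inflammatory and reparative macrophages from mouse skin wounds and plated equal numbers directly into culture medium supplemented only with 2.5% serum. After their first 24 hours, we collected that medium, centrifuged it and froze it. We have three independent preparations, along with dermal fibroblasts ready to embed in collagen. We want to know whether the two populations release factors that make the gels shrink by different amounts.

Start from what ends up in the tube. A conditioned medium contains the base medium, any added stimulants, and whatever secretions have accumulated since the last medium change.

When macrophages are polarised in a dish, the stimulants are a problem because LPS/IFN-γ can alter compaction directly. Replacing the medium removes them, but also discards the early M1 cytokines. In that case, you would measure the first day's secretions and rebuild them without stimulants.

Here, the cells acquired their phenotypes in the wound and received no stimulants in culture. No medium was discarded before collection either. Each tube therefore holds the same base plus the first day's secretions, and the media can be compared directly.

Apply each to polymerised gels, with plain medium at 2.5% serum as the control. Photograph the gels initially and at 24, 48 and 72 hours. The fraction of area remaining is A/A₀, so percentage compaction is 100 × (1 − A/A₀). Compare the populations within each preparation, treating the three preparations as your replicates.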